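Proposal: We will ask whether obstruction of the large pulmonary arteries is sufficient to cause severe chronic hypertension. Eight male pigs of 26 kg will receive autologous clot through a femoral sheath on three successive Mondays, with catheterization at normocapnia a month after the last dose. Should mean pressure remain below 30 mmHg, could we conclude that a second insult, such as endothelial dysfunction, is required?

Review: The design delivers its cause weeks before it measures the effect, and assumes that the cause stays in place meanwhile. When the body can remove the material used, a negative result may show only that it has been removed.

Here the material is the pig's own clot, which dissolves. Arteries blocked on the last Monday may be largely open a month later. Pressure would then understate what sustained obstruction can do, and the authors would be invoking a second insult without having maintained the first.

Long silk strands can produce severe hypertension with no clot, beads or nitric oxide synthase inhibitor. They persist as fibrin-coated plugs in the main and lobar arteries, probably because they tangle. I recommend 15–30 strands of size 0 silk per session, each 15 cm long and flushed in separately with saline. Keep the Mondays, treating the left lung, the right beyond its cranial lobe branch, and the left again, with stopping limits for pulmonary pressure, systemic pressure and cardiac output. Experience at a single center suggests a mean near 50 mmHg four weeks later, although silk also inflames vessels, which qualifies any claim about obstruction alone. If pressure is low, locate the plugs by angiography before adding another insult.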